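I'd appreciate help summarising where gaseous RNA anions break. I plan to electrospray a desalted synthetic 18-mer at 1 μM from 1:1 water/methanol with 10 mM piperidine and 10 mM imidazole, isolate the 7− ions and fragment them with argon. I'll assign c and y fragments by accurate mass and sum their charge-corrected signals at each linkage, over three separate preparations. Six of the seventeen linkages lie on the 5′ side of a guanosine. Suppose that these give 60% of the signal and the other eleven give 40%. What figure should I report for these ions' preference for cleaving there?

We have groups of unequal size, so we first put them on a per-linkage footing. The six linkages before guanosine average 60/6, or 10% each, and the other eleven average 40/11, or about 3.64% each. Simply dividing 60 by 40 would understate the preference.

Now let's imagine that our figure proved wrong although the masses were accurate and all three preparations agreed. We would look for something they all shared, such as the basic spray solution. Piperidine can raise the pH enough to deprotonate guanine, whose aqueous pKa is a little above 9, and some of that charge might remain on the bases in the gas phase and steer cleavage. Seventeen much more acidic phosphates are available for only seven charges, though that doesn't exclude it. Yet even if this caused the whole preference, these ions would still break where we measured. It would explain the figure without changing it, and would matter only if we extended the claim to RNA ions prepared in other ways.

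The other shared step is fragment detection. Very small fragments may be transmitted poorly, and some larger ones may break again. To manufacture this result from uniform cleavage, those effects would have to favour the guanosine sites nearly threefold. We have corrected for charge and summed both c and y ions, and the remaining biases mostly follow fragment size, so a distortion that large is unlikely.

We should report (60/6)/(40/11) = 2.75, or about a 2.8-fold preference per linkage for c/y cleavage on the 5′ side of guanosine relative to the other linkages. We can add that these sites give 60% of the signal while making up 35% of the linkages, and state that the figure describes the 7− ions of this 18-mer under the spray and collision conditions used.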